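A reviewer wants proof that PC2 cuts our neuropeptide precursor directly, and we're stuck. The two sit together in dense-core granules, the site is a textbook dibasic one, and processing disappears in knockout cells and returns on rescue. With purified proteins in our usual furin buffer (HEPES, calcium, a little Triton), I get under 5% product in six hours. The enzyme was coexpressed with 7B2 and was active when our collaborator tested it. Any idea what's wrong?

Your furin buffer is probably too alkaline. PC2 works best around pH 5 to 5.5, as in dense-core granules. Try 100 mM sodium acetate at pH 5.0, 5 mM calcium chloride and 0.1% Brij-35 at 37 °C, sampling at one, three and six hours.

Compare both buffers using your collaborator's fluorogenic substrate. If activity is poor in both, preincubate a fresh aliquot at pH 5 for 30 to 60 minutes to mature any remaining proPC2. If only the precursor resists, add more enzyme, then consider whether it needs prior cleavage by PC1/3.

For the reviewer, show that the 7B2 C-terminal inhibitory peptide and mutation of the dibasic site each block cleavage, and confirm the product by mass spectrometry. Without carboxypeptidase E, expect it to retain the basic residues.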